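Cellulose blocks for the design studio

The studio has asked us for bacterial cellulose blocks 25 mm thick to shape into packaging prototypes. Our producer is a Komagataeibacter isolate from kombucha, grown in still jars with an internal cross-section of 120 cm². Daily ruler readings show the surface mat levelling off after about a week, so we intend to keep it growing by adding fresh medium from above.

1. Fix woven stainless steel mesh rigidly and level at the inoculated medium's surface. Without anchoring, even small feeds can submerge successive mats, leaving unbonded sheets.
2. Use openings near 1 mm, because cellulose must grow into them. Around 0.2 mm gives no attachment, while 2 mm grips hard and wastes material at harvest.
3. Once the first mat forms within the mesh, add 12 mL daily, a 1 mm layer, to sustain growth.
4. Check attachment and peeling at neighbouring apertures, since these approximate sizes come from one strain.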